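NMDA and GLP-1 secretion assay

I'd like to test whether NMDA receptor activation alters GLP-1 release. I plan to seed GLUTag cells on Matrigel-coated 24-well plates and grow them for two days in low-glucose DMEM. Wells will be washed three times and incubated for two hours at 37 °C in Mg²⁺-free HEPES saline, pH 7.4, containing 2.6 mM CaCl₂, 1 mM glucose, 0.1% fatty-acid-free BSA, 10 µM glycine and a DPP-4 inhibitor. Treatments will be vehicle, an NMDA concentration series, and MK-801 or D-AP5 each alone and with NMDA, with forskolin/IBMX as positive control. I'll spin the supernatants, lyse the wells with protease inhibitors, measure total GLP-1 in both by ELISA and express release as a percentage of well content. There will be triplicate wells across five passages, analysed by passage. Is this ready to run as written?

The first thing to work out is whether the receptor has room to respond. Omitting magnesium removes the channel block, and 10 µM glycine largely fills a co-agonist site with roughly micromolar affinity. GLUTag cells also have glycine-gated chloride channels that can stimulate secretion, but those generally need tens of micromolar or more, and every well receives the same dose. DMEM brings about 400 µM glycine, which three washes, each diluting roughly twentyfold, reduce to well below 1 µM.

Could the cells supply their own agonist? Roughly 200,000 cells might contain 2 nmol of glutamate, so releasing a tenth into 250 µL would give about 1 µM. That could produce some background activation, but your antagonist-only wells would reveal it, and the NMDA series tests the remaining headroom.

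Next we can see whether anything runs out. That volume holds 250 nmol of glucose, against consumption of perhaps tens of nanomoles in two hours. Basal release is typically several percent of GLP-1 content, so stores should last, and forskolin/IBMX shows whether secretion can still rise. The DPP-4 inhibitor and total GLP-1 assay cover clipping, while BSA limits adsorption. Lysates may be ten or more times richer than supernatants, which ordinary ELISA dilution handles.

Toxicity deserves a thought, because leakage from damaged cells would resemble secretion and could be blocked by the antagonists. However, rapid excitotoxic rupture needs a large, sustained ion influx, and we would expect much smaller NMDA currents in this endocrine line than in neurons. Two hours leaves little time for delayed death, and spinning removes detached cells. MK-801 can affect other channels at high concentrations, but D-AP5 provides a chemically unrelated check, acting at a different site.

I'm reasonably confident that none of these risks is large enough to justify altering the design. The buffer permits receptor activation, the supplies should outlast the incubation, and the treatments distinguish added agonist from background activity and off-target drug effects. I would go ahead and run it as written.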